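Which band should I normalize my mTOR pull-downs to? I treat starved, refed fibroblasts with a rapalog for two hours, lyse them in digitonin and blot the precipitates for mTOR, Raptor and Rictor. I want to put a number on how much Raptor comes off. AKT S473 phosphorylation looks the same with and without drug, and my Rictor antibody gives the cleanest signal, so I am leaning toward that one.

Most people would reach for Rictor too, since rapalogs are supposed to leave mTORC2 alone for about a day. However, two hours of everolimus can lower the Rictor recovered with mTOR even while S473 holds steady. If Raptor and Rictor fell by the same fraction, your ratio would report no effect at all.

Use the precipitated mTOR band. For each partner, calculate (partner / mTOR with drug) divided by (partner / mTOR with vehicle), and expect both answers to be below one. Collect about four or more matched biological replicates, because a modest drop is easy to miss on one blot.

Your AKT result cannot vouch for Rictor. Phosphorylation depends on kinases, phosphatases and feedback in the cell, while your beads retain only what stays bound through lysis and washing.

If Rictor is down, confirm it with a reciprocal IP and call it reduced recoverable association, since weakened complexes might separate only in the tube. The mechanism is unsettled and the effect is not well mapped across cells and buffers, so your own replicates matter.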